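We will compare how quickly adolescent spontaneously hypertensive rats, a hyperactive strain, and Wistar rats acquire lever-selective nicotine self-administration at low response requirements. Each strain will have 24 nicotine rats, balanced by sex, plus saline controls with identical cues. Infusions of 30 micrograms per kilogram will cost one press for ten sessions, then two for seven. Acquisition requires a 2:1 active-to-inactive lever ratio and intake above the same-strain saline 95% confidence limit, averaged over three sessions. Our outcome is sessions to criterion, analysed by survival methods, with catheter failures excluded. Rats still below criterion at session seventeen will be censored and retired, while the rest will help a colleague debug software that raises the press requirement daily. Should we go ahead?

Your raw data are presses on two levers and the infusions they earn, so the main question is whether a hyperactive rat could pass or fail for reasons unrelated to nicotine. It could certainly collect infusions by accident when each costs one press. However, indiscriminate pressing pushes the lever ratio towards one, and pressing for the cues alone should also appear in saline rats of the same strain. Requiring both selectivity and intake above those controls gives reasonable protection against false acquisition.

The reverse possibility deserves more thought. If a rat makes twenty aimless presses on each lever, it needs twenty additional active presses to reach 2:1, whereas a rat making five needs only five. A hyperactive animal could therefore find nicotine reinforcing yet reach criterion late, or only when infusions cost more. That would matter if you were ranking the strains by their motivation for nicotine. But you are asking how quickly responding becomes selective at low requirements, and a rat that keeps pressing both levers similarly has not yet become selective. The delay belongs in your result.

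Retiring those rats at session seventeen does not remove them from the comparison, because survival analysis counts all the sessions they spent below criterion, and both strains face the same cutoff. The animals going on to the rising press requirement will be a selected group, but they are only helping to debug software, after your outcome has been recorded. Their selection cannot bias it.

Catheter failures could distort things if they preferentially removed fast or slow learners. Nothing you describe suggests that, and a rat without reliable drug delivery cannot provide a valid acquisition time. Losing a few from 24 per strain would mainly cost some precision.

Yes, go ahead as planned. I am fairly confident that the criterion, controls and analysis fit the question you have set, which is how quickly each strain develops lever-selective nicotine taking at one or two presses per infusion.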